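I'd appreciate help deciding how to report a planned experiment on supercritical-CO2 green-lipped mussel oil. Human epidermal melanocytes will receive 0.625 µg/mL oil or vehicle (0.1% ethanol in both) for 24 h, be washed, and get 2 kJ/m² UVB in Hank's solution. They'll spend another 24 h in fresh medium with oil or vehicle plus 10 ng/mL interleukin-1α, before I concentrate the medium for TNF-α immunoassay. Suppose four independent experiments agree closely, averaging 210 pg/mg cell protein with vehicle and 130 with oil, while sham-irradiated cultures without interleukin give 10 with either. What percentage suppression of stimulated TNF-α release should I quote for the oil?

I'll start with the cells making the TNF-α, since killing them could mimic suppression. The oil at 0.625 µg/mL amounts to roughly 2 µM fatty acid, well below the tens of micromolar at which polyunsaturated fatty acids usually become toxic. UVB at 2 kJ/m² is a substantial stress, and these lipids can oxidise, so the equal sham values don't exclude combined toxicity. However, free oil is washed away before irradiation, and both arms receive the same UVB and ethanol. Cells that die and detach also leave the protein denominator, largely cancelling their lost output. To explain this result, roughly 40% of the remaining protein would have to belong to cells that the oil had incapacitated, which seems unlikely at this dose. A parallel viability reading would document that.

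Next I follow the TNF-α out of the cell. Some stays membrane-bound, and some is taken up again or degraded, so the medium measures net release. That is what you propose to report, although it wouldn't establish reduced synthesis. More can be lost on the concentrator, but a shared fractional loss cancels in the ratio. The oil would have to cut recovery or antibody detection by nearly two fifths, and I see no good reason for a trace of lipid in otherwise identical medium to do so.

That leaves the baseline. Both arms release 10 pg/mg without stimulation, so the stimulated component is 200 pg/mg with vehicle and 120 with oil. Using the uncorrected totals would give 38%, but that includes basal release.

I would quote 40% suppression of TNF-α release stimulated by UVB plus interleukin-1α, calculated as 100 × (1 − 120/200). State that it is baseline-subtracted and normalised to cell protein, at 0.625 µg/mL oil, and give the spread of the percentages from the four experiments.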